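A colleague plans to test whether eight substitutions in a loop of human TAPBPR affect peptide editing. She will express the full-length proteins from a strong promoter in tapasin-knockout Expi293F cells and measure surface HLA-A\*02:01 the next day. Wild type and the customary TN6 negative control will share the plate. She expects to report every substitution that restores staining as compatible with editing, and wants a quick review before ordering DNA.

The cells and timing are suitable, but she should expect her negative control to come up positive. Although TN6 disrupts binding to folded MHC-I, it rescues effectively when overexpressed inside these cells. A loop mutant that had lost editing could do the same and be reported as intact.

The DNA order should specify the TAPBPR luminal domain followed by the HLA-G transmembrane domain, for both controls as well as the eight mutants. This fusion travels to the surface and gives the contrast she needs, because its wild-type form restores HLA-A\*02:01 and its TN6 form does not.

She should add empty-vector wells and read the plate at 24 hours. After subtracting the vector signal from every sample, she can divide each by the corrected wild-type signal. TN6 should fall close to zero. Total and surface TAPBPR measurements will reveal mutants that score badly through poor expression, and peptide exchange with purified ectodomains should back up her editing claims.

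The recommendation is to go ahead with all ten constructs redesigned as HLA-G fusions.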